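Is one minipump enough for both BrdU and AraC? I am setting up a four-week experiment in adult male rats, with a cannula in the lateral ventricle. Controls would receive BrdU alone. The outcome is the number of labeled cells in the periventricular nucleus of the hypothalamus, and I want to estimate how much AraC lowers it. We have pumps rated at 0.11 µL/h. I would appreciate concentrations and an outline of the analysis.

Yes, one pump is enough here. The arrangement becomes a problem for lateral targets such as the medial amygdala, where ventricular infusion appears to deliver too little of either drug to label or suppress new cells. Those targets need systemic BrdU and independent proof that AraC acts locally. Your nucleus lies along the wall of the third ventricle, in the territory this route serves, so you can use ordinary co-infusion.

Start with two solutions in artificial cerebrospinal fluid. One contains BrdU at 4.5 µg/µL, and the other contains BrdU at 4.5 µg/µL plus AraC at 33 µg/µL. At your flow rate, the daily doses are roughly 12 µg of BrdU and 87 µg of AraC.

Next, fill and prime the pumps according to the manufacturer's instructions. Randomize the animals, implant the pumps under your approved surgical protocol, and let them run for 28 days while you monitor health and weight.

At the end, fix and section the brains, and verify that each cannula entered the ventricle. Stain both groups together for BrdU. Have someone unaware of treatment count the same anatomical levels in each brain, producing one value per rat.

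Finally, divide the AraC group's mean by the control group's mean and subtract the answer from 1. That is your proportional knockdown, which you should report with a confidence interval. In adults, it is reasonable to expect most of the labeling to disappear, though some will remain and your own counts will give the figure for this nucleus.

If you later add a hormonal or behavioral outcome, remember that neighboring periventricular regions are exposed too. You could attribute a functional change to the infusion, but you could not assign it to this one nucleus. For the cell counts you describe, go ahead as planned.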